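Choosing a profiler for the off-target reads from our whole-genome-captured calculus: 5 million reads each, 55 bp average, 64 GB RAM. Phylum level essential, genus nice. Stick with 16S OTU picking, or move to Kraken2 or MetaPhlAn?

I'd move to Kraken2 with Bracken. Your 5 million reads will contain only several thousand 16S fragments, and whole-genome capture can roughly halve the share assigned to OTUs. That may leave one or two thousand, enough for rough phyla but weak for genera at 55 bp.

- Use a database that includes human and fits in RAM, such as Standard-16, or build one capped near 50 GB with good oral coverage.
- Remove human reads and duplicates, keep reads of at least 35 bp, and start at confidence 0.05–0.1.
- Run Bracken with 50 bp reads and drop genera below about 0.1%.

MetaPhlAn makes a good conservative cross-check if you lower its minimum read length to 30, though it will miss rarer taxa. Keep 16S only for matching older results, rarefying on assigned counts. Phylum proportions tend to survive capture, but genera are less certain with any profiler, so compare a few uncaptured libraries if you can.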